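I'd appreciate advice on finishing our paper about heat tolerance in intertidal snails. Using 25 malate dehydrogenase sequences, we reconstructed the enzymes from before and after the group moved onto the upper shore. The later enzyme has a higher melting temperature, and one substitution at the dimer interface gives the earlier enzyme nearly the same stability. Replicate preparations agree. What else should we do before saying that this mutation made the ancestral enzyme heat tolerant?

Check that the mutation is really that old. Snail lineages may have evolved it separately afterwards, and a small alignment can collapse those events onto your branch. It would stabilize your construct either way.

Collect all available homologs, filling in each lineage's early branches and the nearest outgroups. Reconstruct the tree and both enzymes again, then examine that position's posteriors and number of origins. If a single gain remains on your branch as sequences accumulate, and still stabilizes the revised earlier enzyme, call it the likely cause. If it moves, test the branch's revised substitutions. Until then, claim only that it suffices for stabilization.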